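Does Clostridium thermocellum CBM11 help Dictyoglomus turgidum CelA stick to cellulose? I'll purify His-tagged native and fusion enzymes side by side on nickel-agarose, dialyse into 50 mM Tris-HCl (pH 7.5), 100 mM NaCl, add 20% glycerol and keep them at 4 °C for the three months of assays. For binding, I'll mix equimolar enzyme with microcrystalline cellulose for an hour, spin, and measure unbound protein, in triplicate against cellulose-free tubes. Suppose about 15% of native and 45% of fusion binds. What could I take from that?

A depletion assay suits soluble, stable proteins binding an insoluble substrate that pellets cleanly. It assumes that protein leaves the supernatant through adsorption and that the sorbent survives the incubation. Microcrystalline cellulose meets those needs, since an endoglucanase will dissolve very little of it in an hour, and the cellulose-free tubes account for precipitation and loss to plastic.

Three months of refrigeration could undermine the stability assumption. However, both components come from thermophiles and are kept in buffered glycerol, so substantial unfolding is unlikely. Clipping of the junction by trace proteases is more plausible, but it would release a native-like enzyme and tend to shrink the difference. To create the result, ageing would have to make about 30% of the fusion stick specifically in cellulose-containing tubes while remaining soluble in the controls. That is improbable, and a gel at the time of assay would reveal clipping.

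The assay is also most familiar with modules that bind flat crystalline faces, whereas CBM11 holds individual glucan chains in a cleft. Microcrystalline cellulose nevertheless has disordered regions and exposed chains, so moderate binding is reasonable.

The result would therefore support the conclusion that adding CBM11 helps CelA bind cellulose. The bound fraction triples, and the bound-to-free ratio rises from about 0.18 to 0.82, or between four- and fivefold, under these conditions. A single loading does not separate affinity from binding capacity, which requires an isotherm, and improved hydrolysis would need its own measurement.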